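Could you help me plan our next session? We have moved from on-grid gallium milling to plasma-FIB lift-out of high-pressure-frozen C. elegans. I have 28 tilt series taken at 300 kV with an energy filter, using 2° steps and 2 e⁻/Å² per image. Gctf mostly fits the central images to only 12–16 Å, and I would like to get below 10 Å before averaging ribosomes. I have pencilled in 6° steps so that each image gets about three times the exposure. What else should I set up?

Put your effort into the final thinning of the lift-out sections. Tripling the exposure should raise Gctf's confidence score, but between about 1 and 9 e⁻/Å², the fitted resolution of untilted lamella images barely moves. It follows local thickness. The likely reason is that a thick slab spans a range of defocus values, which washes out the outer Thon rings whichever ion beam cut it.

1. In each of your 28 series, find the image where the beam is perpendicular to the section, allowing for any pretilt.
2. Enter its score and fitted resolution in separate columns.
3. Measure the distance between the section's two surfaces in the corresponding tomogram.
4. Plot fitted resolution against that thickness. Expect considerable scatter at 2 e⁻/Å².
5. Find where the trend reaches 10 Å, and polish to that thickness or collect in areas that already meet it. If your points do not reach that far, start by aiming below about 180 nm. This is a practical ceiling for averaging and does not guarantee a particular fit.
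6. Confirm that the new sections really are thinner and that their fits extend further. Compare exposures only between equally thick areas, using fitted resolution as the criterion.

Set the tilt step according to what alignment and averaging need. I would use 3°. Across ±60°, that gives 120/3 + 1 = 41 images, so a total of 123 e⁻/Å² allows 3 e⁻/Å² each. Per-particle tilt refinement seems to benefit from that modest increase, whereas 6° steps would probably cost you accuracy in patch tracking and template matching.

The link with thickness is correlational and rests on a narrow range of specimens, so let your own plot tell you how much to expect in worm tissue. Do not assume that dose is equally unimportant at high tilt.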